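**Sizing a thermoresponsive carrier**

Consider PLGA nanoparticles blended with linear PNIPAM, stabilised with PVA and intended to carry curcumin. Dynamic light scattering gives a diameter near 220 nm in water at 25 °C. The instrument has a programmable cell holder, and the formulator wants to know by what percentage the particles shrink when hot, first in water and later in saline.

Heat directly from 25 to 60 °C at 10 °C/min or faster, wait about 30 seconds, and measure. Calculate the reduction as 100 × (1 − hot diameter/cold diameter).

Gradual warming can conceal nearly all the response, because uncrosslinked PNIPAM particles end up larger when they pass slowly through their transition. Holding them hot in water does not remove this dependence. Use a separate stepped ramp only to find the transition temperature.

In saline, read promptly, since aggregation can continue for hours. Always state the actual heating rate, medium and time since heating.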